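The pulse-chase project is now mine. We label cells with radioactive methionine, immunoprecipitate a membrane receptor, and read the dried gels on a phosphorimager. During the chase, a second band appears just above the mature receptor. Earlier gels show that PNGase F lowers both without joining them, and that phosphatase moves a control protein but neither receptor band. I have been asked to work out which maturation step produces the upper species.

Most people would reach for O-glycan enzymes next, having crossed off N-glycans and phosphate. I can't cross off phosphate yet. A phosphorimager reports gel mobility just as a blot does, and N-glycans may disguise the shift or help block the phosphatase. The shifted control addresses neither problem.

I'll elute one late time point by denaturation, add nonionic detergent to counter the SDS, and divide it among mock, each enzyme singly, and PNGase F followed by phosphatase with cofactors. Buffers and timing must match. Protease inhibitors stay in, but any phosphatase inhibitors must be washed away before elution.

On a gel that resolves the stripped receptor, I care most about whether adding phosphatase closes the gap left by PNGase F. If it does, the counts roughly add up, and inhibitors prevent it, phosphorylation is probably responsible. If complete digestion leaves the gap, I'll pursue O-glycans and other causes while allowing for resistant phosphate. The precedent is thin, but one extra digest will check it here.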